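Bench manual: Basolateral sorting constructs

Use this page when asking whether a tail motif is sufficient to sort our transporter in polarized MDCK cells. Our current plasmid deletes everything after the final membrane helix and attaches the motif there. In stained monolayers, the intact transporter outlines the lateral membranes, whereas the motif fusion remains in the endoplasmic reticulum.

1. Look for a lysine or arginine at the start of the deleted tail. Losing it can unseat the helix and make a good motif look inactive.
2. If one is missing, put it back in both the bare truncation and the motif fusion, and image all four together. Export may require residue and motif jointly, so neither single addition settles the question.
3. Read rescue by the combination alone as probable masking at the junction. Blame larger domains only after this check, which is cheap, although its support comes from just one receptor.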